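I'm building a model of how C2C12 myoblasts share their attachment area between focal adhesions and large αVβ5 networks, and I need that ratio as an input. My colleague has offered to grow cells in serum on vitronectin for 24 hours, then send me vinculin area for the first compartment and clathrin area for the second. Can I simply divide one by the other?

That ratio could make networks look negligible in your model. After one day on vitronectin, expect focal adhesions, so the clathrin you count may belong largely to ordinary coated pits. Networks emerge on that surface by approximately day ten. Where they do exist, clathrin marks only about one part in five of their area, so you would still badly underestimate them.

Ask your colleague to use a thin film of fibrillar collagen I, keep the serum, and fix at 72 hours. Networks take one to three days there. The two timings aren't like for like, so don't turn them into relative assembly rates.

Request αV and stonin1 images as well as the two planned stains. Define networks as interconnected areas with both markers and no vinculin, leaving out plaques and retraction fibers on the basis of shape. Keep the clathrin-covered fraction of those areas as a separate variable.

For each cell, divide this network area by vinculin-positive focal adhesion area, and enter that ratio as the value for three-day cultures on collagen.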